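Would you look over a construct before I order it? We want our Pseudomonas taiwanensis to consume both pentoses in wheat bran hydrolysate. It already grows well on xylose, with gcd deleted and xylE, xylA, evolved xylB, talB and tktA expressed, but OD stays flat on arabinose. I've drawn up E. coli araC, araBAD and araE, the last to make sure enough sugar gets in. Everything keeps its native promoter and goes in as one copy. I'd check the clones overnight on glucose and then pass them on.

Order araC and araBAD with their divergent promoter region, and remove araE and its promoter. Your background can take up enough arabinose already, although the route is unknown. Adding araE can impair growth despite single-copy integration and native regulation, probably through excessive expression on induction. Outcomes differ among labs, so check this by keeping your original design as a separate variant.

An overnight glucose test would miss the defect. Grow independent clones on both arabinose and glucose for up to a week, and note the lag as well as the slope of ln(OD) against time. You want prompt, consistent starts.

If cultures start late and unevenly, suspect mutants before raising expression. Retest single colonies, then sequence cassettes from independent cultures. Recurrent stops or frameshifts identify a gene to remove, while missense changes call for a deletion to see whether it is still needed. Rebuild the change in the unevolved parent, and pass the strain on once lag and rate both match the isolates.

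Finally, test at your hydrolysate's arabinose concentration. Try weak, graded transporter expression if the minimal cassette falls short there.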